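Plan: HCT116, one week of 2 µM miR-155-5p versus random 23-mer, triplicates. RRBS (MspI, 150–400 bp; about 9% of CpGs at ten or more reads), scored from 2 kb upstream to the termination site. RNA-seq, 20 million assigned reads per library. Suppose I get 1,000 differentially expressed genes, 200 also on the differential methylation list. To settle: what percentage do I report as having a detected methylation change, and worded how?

Let's check whether the two assays see the same genes. If RRBS reached only 9% of genes, our denominator would be badly misleading. But that figure describes CpGs, and MspI fragments concentrate in CpG islands, which sit at most expressed promoters. We also score the entire gene body plus 2 kb upstream, so most of our 1,000 genes should have some usable coverage. If, say, 850 did, the figure among assessable genes would only move from 20% to about 24%.

Coverage within each gene is still sparse, so we will miss changes, and long or CpG-rich genes get more chances to score. That matters for claiming enrichment, where we would need expressed background genes matched for covered CpGs. It doesn't alter the number detected.

So we report 20%: "Of 1,000 genes differentially expressed after miR-155-5p treatment relative to the random 23-mer, 200 (20%) had a methylation change detected by RRBS between 2 kb upstream and the termination site." We add our thresholds, the 9% CpG coverage and the number of genes assessable. We shouldn't describe the other 800 as having unchanged methylation, or imply that methylation caused the expression changes.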